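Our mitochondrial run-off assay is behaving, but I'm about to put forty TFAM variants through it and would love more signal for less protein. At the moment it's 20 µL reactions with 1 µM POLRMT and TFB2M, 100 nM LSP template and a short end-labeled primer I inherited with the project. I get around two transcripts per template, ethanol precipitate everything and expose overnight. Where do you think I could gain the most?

Your biggest saving is probably POLRMT and TFB2M, which are at tenfold excess over template, while the primer is the likeliest source of extra signal.

- Titrate both proteins together at 125, 250, 500 and 1,000 nM, matching final salt, and take the lowest level on the plateau. If 250 nM holds up in 10 µL, you've saved eightfold.
- Check the primer's specific activity. Label with fresh, high-activity ATP and titrate down any cold primer, watching band intensity, since short primers usually need micromolar concentrations.
- For human LSP, confirm that the primer is 5′-phosphorylated AAA, matching +1 to +3. AA and AAG also match the template, but AA slips or forms a dead-end product, and AAG primes poorly. If yours differs, compare its run-off yield with AAA. Also try ATP at 50 µM, because unprimed initiation makes invisible RNA.
- Skip precipitation, which recovers short RNA unevenly. Quench with an equal volume of formamide/EDTA and load 5 to 10 µL, treating with proteinase K first if counts stick in the wells.

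If you only need run-off yield and signal is still low, I'd switch to body labeling, with no primer, about 5 µCi alpha-32P UTP and 10 to 25 µM cold UTP. It often gives more signal, especially for longer transcripts. Keep end labeling for direct molar comparisons of abortive and full-length products.

Before screening, run a wild-type TFAM titration and time course. Then test each variant at a subsaturating and a near-peak concentration within the linear time range, with wild type on every gel, since saturating TFAM can hide binding defects.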